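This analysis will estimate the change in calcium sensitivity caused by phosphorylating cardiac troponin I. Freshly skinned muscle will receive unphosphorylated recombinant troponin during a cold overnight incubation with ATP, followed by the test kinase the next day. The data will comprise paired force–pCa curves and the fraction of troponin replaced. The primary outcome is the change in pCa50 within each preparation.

Troponin I can emerge from such an exchange carrying almost 1 mol Pi/mol, probably because retained kinases work even in the cold without added cAMP. Using that state as zero could conceal the response.

Baselines will therefore be recorded immediately after exchanged muscle has received lambda phosphatase (3,000 units/mL, one hour, room temperature) and three ten-minute washes in relaxing solution. The treatment buffer will contain 1 mM MnCl₂ and neither ATP nor EGTA. Because supporting evidence is limited, Phos-tag blots of parallel preparations must confirm a level below 0.1 mol Pi/mol.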